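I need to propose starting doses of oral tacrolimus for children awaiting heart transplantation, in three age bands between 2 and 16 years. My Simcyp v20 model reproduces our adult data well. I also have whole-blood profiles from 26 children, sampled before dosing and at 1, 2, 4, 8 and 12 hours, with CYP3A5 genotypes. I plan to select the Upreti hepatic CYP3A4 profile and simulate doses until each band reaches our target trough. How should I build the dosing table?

A table built straight from those settings could underdose the youngest children. In v20, Upreti comes with no intestinal ontogeny, whereas Salem comes with a maturing gut curve. Only about a fifth of absorbed tacrolimus escapes the gut wall, so too little gut activity can inflate predicted AUC roughly twofold. Settle the gut setting first.

1. Run each liver profile with three explicitly entered intestinal curves: maturing, flat and Upreti, copying the hepatic parameters for the last. Hold CYP3A5 ontogeny fixed.
2. Export abundances, clearance and the fraction escaping gut metabolism by age to confirm the changes.
3. Calculate FE = predicted/observed for AUC, Cmax and trough, reading predicted Cmax at the observed peak time.
4. Choose a combination with little age trend in FE and a low absolute average fold error, 10^mean(|log10 FE|). Up to 2 is acceptable, and up to 1.25 is good.

Upreti in both organs may fit best, but support is thin and results differ between labs. It can also underpredict troughs, which would push your doses too high. Check it against your measured troughs before simulating the table.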